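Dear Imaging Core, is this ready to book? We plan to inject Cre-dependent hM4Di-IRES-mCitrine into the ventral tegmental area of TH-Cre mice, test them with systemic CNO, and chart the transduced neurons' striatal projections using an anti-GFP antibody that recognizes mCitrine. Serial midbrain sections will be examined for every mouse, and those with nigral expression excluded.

Spread into the substantia nigra is the common objection, and your exclusions deal with it. We also check whether a label meant to outline cells is physically bound to something else, since it would then show only where that partner accumulates. With hM4Di-mCherry, the map can be too narrow, probably because of receptor trafficking, concealing dorsal projections that systemic CNO could inhibit.

For that to happen, receptor and reporter must travel as one molecule. Your IRES has mCitrine translated separately, so it spreads through the cytoplasm wherever hM4Di is sent. You are already staining an unfused reporter.

Please book the run as written, and read the labeled axons as outputs potentially affected by CNO.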